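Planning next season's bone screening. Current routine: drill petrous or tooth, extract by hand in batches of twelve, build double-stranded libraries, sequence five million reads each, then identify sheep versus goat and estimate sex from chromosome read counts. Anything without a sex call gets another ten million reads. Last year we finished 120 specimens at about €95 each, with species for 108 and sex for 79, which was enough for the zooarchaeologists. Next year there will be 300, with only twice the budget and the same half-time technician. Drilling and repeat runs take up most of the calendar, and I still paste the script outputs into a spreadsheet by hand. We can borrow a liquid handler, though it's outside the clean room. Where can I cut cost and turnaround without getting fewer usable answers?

I'd cut sequencing and repeats first to reach your €76 per specimen. Sexing usually needs only about 10,000 unique mapped reads, so downsample last year's data to test a first pass of one million. Check the 29 with species but no sex, too: if they have ample reads, plot last year's X to autosome ratios by species and set the calling thresholds between the clusters. On sheep Oar_v4.0, ewes can miss the human female cutoff however deeply you sequence.

Top up only libraries whose endogenous content and duplication predict a call, in one combined run.

Choose petrous wherever possible, take 30 to 50 mg, and extract in batches of 24. Pilot half-volume library reactions, and send specimens needing only species for ZooMS.

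Use the liquid handler only for cleanup and pooling after indexing PCR, when contamination matters less. Finally, have one script merge the outputs and label each specimen as finished, top up or stop.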